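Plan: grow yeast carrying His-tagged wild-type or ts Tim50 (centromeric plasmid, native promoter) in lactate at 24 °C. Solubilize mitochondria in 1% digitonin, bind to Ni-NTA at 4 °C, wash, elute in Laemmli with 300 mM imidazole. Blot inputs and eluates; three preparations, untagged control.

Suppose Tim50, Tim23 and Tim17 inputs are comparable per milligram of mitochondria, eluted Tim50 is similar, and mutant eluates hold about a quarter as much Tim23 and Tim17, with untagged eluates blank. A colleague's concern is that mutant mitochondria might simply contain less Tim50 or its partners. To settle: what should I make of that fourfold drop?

I'll start with what a digitonin pull-down takes for granted. It was worked out on stable complexes from healthy mitochondria, and it relies on comparable starting amounts, a bait that is extracted and captured equally, and contacts that survive washing. A temperature-sensitive protein could fall short on any of these.

My colleague's concern is reasonable, because such proteins can be degraded even at permissive temperature, and poor import could then deplete their partners. To explain this result, though, the mutant would need roughly a quarter as much bait or partner available. The inputs show comparable amounts of all three proteins, and similar eluted Tim50 shows that the mutant bait was solubilized and captured about as well as wild type. A modest input difference might escape a blot, but a fourfold one should not. The blank untagged eluates also show that Tim23 and Tim17 aren't simply sticking to the resin.

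That leaves survival during handling. Tim50 is more loosely attached to the translocase than Tim17 is to Tim23, so I wonder whether a small weakening could be magnified by detergent and washing. It could, since loss during washing depends exponentially on the dissociation rate. But both samples get the same treatment, so faster loss would still reflect a less stable association. This limits how literally I take the number without changing its direction. Wholesale heat-induced unfolding is unlikely with growth at 24 °C and binding at 4 °C.

I would therefore read the drop as a real defect in the association of mutant Tim50 with the Tim23–Tim17 core, present even without a heat shift and not explained by protein abundance. I'd report about fourfold less partner recovered per unit of Tim50 in digitonin. I wouldn't convert that into a fourfold affinity change or claim two separate lost contacts, since Tim17 probably comes along through Tim23.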